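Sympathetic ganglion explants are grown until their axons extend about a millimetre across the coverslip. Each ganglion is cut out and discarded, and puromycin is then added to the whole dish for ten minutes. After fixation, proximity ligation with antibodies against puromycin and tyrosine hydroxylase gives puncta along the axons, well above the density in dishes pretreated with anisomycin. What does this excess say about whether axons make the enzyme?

Each punctum has one of three origins, so:

Observed density = background + locally made + imported.

When attached cell bodies receive puromycin, the last term can matter even in a brief pulse, since covering 750 µm in 15 minutes takes only 0.83 µm/s, within fast transport speeds. Intact neurons therefore need axon-only labelling, with crossover checked in both directions.

Here the ganglia were discarded before labelling, so the imported term is zero. Anisomycin supplies the background, leaving:

Locally made = observed density − anisomycin density.

Whole-dish labelling is appropriate, and the excess supports axonal synthesis.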